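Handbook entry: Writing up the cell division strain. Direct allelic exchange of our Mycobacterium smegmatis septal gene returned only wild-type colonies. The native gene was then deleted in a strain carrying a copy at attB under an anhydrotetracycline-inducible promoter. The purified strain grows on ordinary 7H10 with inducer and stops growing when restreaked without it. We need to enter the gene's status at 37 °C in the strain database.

1. Identify what the claim rests on. If the only evidence is that deletion required a second copy, a viable null may have been lost during recombination, competition or sucrose selection, and an empty-vector swap is needed. Here an established strain stops growing when expression is withdrawn, with no sucrose or wild-type competitors present. Growth itself has been tested, so proceed with the usual write-up.
2. Attach the PCR and Southern blot records, because they show that the regulated copy is the only intact one.
3. Photograph matched dilution spots of the strain and its parent, with and without inducer. The parent shows that both batches of plates support growth.
4. Keep the plates well beyond the normal incubation time and record the duration, so that readers can distinguish arrest from slow growth. Note any isolated escape colonies, since regulation can be lost by mutation.
5. Enter "essential for growth on 7H10 at 37 °C, supported by regulated depletion", along with the allelic exchange counts. Name the conditions because the requirement may differ elsewhere.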